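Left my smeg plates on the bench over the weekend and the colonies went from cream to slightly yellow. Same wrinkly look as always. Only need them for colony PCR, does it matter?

No, it doesn't matter for colony PCR, so go ahead. M. smegmatis commonly turns from cream to yellowish as colonies age and sit in the light, and the unchanged wrinkly appearance is reassuring. The DNA will be fine.

Smeg lyses poorly when added straight to the reaction, so a quick boil helps:

1. Suspend a pinhead of an isolated colony in 50 µL of water, patching it onto a fresh plate if you want to keep the clone.
2. Heat at 95 to 100°C for 10 minutes, then spin for 2 minutes.
3. Use 1 to 2 µL of supernatant in a 25 µL reaction, with 3 to 5% DMSO or your polymerase's GC enhancer.

If you get no band, try the lysate diluted tenfold, since too much cell material inhibits the reaction.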